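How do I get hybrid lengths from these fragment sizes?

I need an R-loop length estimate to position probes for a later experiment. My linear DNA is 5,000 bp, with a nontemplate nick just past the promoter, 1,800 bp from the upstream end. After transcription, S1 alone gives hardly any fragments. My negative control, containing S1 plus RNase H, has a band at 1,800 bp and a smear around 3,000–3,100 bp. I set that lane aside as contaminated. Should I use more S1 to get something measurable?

Take your measurement from the lane you set aside, because it probably holds the real signal. A strand displaced from a nick can fold back on itself, probably as hairpins, and fail to reanneal. The RNA protects the template until RNase H removes it, and S1 then cuts through the exposed gap. Extra S1 would risk cutting opposite the bare nick.

The sharp band marks the nick. The hybrid extends beyond it by h = total length − nick position − downstream fragment length. Your values give 5,000 − 1,800 − (3,000 to 3,100), or about 100–200 nucleotides. The hybrids therefore probably end around positions 1,900–2,000.

Before ordering probes, confirm near-complete nicking and repeat with no enzyme, each enzyme, and both added simultaneously. Include unnicked and untranscribed DNA, at an S1 dose that barely cuts the nicked, untranscribed sample. Strong products should require the nick, transcription and both enzymes, which argues against contamination. Confirm hybrid removal by loss of the S9.6 supershift.

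Treat the lengths as approximate, since this interpretation rests on qualitative work with one sequence.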